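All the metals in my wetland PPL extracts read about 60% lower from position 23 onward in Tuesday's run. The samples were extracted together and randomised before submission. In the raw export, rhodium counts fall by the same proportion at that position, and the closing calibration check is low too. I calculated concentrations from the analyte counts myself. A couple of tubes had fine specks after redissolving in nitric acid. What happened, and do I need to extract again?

You almost certainly don't need to extract again. Rhodium, your internal standard, fell with the metals, and the calibration check was low too, so the instrument lost sensitivity at position 23. Calculating from analyte counts alone left that loss uncorrected.

The likeliest cause is a speck partly blocking the nebuliser or uptake line. Slipping pump tubing or a leaking connection could also produce a sudden step, while cone deposits usually cause a gradual decline. Check whether a tube with specks ran at or just before 23, and ask the operator about changes in nebuliser pressure or uptake rate. If the nebuliser is clear, they should check the tubing next, then the cones.

To recover the data, divide analyte counts by rhodium counts for every standard, blank and sample. Rebuild the calibration from those ratios, then apply your blank corrections and concentration factors. The facility may already have this export. If the closing check now falls within about 10% of its expected value and the step disappears, the correction has worked.

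However, rhodium at 40% is below common acceptance limits of around 60 to 70%, so I'd ask for a rerun of the leftover extracts from position 22 onward, with fresh calibration and a few earlier samples for comparison. If nothing is left, flag the corrected values and reassess those near the quantification limit. Extracting again only makes sense if you have no extract left and the corrected data fail your quality requirements.

The specks are probably organic matter that precipitated in the acid. They can hold metals, so digest those extracts in PFA with concentrated nitric acid and a little peroxide, then evaporate and remake to a known volume in 2% nitric acid, with a blank alongside. Centrifuge and transfer the clear liquid before submitting.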